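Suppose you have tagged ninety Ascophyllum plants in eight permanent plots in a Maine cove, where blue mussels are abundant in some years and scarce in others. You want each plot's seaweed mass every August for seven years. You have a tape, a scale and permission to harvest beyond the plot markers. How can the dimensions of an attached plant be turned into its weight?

Treating the widest girth as pure seaweed would count shellfish as growth. To see why, model the bundled plant as a cylinder of length L and circumference C. Its volume is LC²/(4π), so clean mass closely follows LC².

Now let trapped mussels enlarge C by a fraction f. The estimate is multiplied by (1 + f)², or 1.21 when f is 0.1. Since f varies annually, it does not cancel between visits. Forcing it to zero means tearing byssus-bound shoots apart, which reduces the mass itself.

You therefore need a girth beneath the entanglement. Every shoot rises from the holdfast, so their joint circumference c, 2–3 cm above it, reflects their number and thickness. It misses branching higher up, making it less precise, but it can be taken harmlessly each August.

Assuming a power law gives ln(B) = a + b ln(L × c) for mass B. Estimate a and b from about 200 outside plants, measured, cleaned and weighed, then sum bias-corrected predictions within plots. Actual values of f are undocumented, but measuring C before and after cleaning will indicate yours.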